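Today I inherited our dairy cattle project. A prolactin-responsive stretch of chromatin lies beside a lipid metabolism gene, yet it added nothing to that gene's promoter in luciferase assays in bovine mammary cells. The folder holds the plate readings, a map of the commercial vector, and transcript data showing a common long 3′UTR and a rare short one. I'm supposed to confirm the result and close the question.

Repeating this won't settle it. The vector's SV40 poly(A) site is so efficient that extra mRNA from improved cleavage could never show. Keeping the bovine promoter, I'll test with and without the element using both SV40 and, in its place, about 100 base pairs around the gene's proximal site. A gain only with the proximal site would point to processing. That mechanism has few known examples, so I'll check by disrupting the native element and measuring isoform proportions plus total mRNA, with and without prolactin.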